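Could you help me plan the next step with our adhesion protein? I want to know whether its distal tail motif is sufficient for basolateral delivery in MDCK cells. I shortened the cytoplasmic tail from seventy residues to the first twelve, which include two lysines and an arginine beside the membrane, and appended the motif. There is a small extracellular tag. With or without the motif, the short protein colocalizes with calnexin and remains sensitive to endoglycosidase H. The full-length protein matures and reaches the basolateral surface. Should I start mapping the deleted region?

Yes, go ahead with mapping. A cut flush with a transmembrane helix can make a motif look inactive by removing the basic residues that seat the helix. Your twelve-residue stub keeps those residues, so there is no basic flank to repair.

Divide the deleted region into three overlapping segments and restore each, with and without the motif, leaving the stub and tag unchanged. Keep any predicted amphipathic helix or lipid attachment site intact. At comparable expression levels, measure endoglycosidase H resistance, using PNGase F to mark the fully deglycosylated band. Narrow down any segment that restores export by alanine substitution. If none does, try longer additions and look for misfolding or failed assembly.

For exported constructs, measure polarity by biotinylating the apical and basolateral surfaces of separate filter-grown monolayers, with the full-length protein as your reference.

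You can already report that the motif is insufficient to get this truncation out of the endoplasmic reticulum. Its role in basolateral sorting becomes testable once you have an exported construct.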